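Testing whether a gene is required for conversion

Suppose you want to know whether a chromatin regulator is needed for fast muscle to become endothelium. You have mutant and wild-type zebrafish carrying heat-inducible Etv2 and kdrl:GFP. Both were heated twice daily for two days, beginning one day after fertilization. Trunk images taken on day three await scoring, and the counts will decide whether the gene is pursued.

A requirement can be tested only under conditions in which wild-type cells convert. Although repeated induction seems thorough, a factor that normally acts briefly can abolish its own response when supplied again and again. With Etv2, one shock produces robust ectopic kdrl:GFP, while four at 12-hour intervals leave virtually none. Both genotypes could therefore look blank whatever the gene does.

Establish the schedule in wild types first. Give one, two or four shocks of 30 minutes at 38.5°C, beginning at 24 hours, and image everyone at 72. Heat siblings lacking the inducible transgene equally. Dim intersomitic vessels and cardiac edema confined to carriers point to harm from Etv2. This check matters because the evidence is qualitative and the mechanism unresolved.

Then compare genotypes under the successful schedule, probably a single shock, confirming conversion by lineage labeling and perfusion.

Establish the schedule afresh for a human knockout line. Cultured human cells can convert during several days of continuous ETV2, so include that treatment, both with and without withdrawal.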